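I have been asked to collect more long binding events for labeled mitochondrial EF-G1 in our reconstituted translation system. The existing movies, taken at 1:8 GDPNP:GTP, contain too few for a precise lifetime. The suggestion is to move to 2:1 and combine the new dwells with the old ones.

Combining them assumes that stall length ignores the mixture. But if the bound factor gets free by trading GDPNP for GTP, more analog means more failed trades, and I could be averaging lifetimes that differ severalfold. That mechanism is only inferred, and for bacterial EF-G, so I need to check ours.

I'll run 1:8, 1:2 and 2:1 at the same total nucleotide, plus plain GTP. Each gets its own two-exponential fit and bleaching correction. If just the slow fraction grows, one lifetime is defensible. If the slow lifetime grows too, I'll report it ratio by ratio.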